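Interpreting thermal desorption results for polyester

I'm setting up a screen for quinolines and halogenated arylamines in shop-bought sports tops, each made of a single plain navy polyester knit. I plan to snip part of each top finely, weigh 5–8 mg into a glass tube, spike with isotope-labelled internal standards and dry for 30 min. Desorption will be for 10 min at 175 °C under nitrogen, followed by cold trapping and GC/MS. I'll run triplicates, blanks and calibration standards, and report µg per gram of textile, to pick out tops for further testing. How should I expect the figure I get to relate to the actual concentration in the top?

Your analytes mostly enter the fabric with the dye, so the first question is whether a few milligrams represent the top. Prints, panels and mixed fibres could make that a serious problem, but a single plain navy knit has been dyed as one material, and your snippets contain many filaments. Local variation would have to be severalfold to confuse a high top with a low one, which is unlikely away from seams and labels.

Next, the native compounds must leave the fibre interiors, whereas the standards only have to leave the surfaces. At 175 °C, polyester is roughly 100 °C above its glass transition, and the diffusion distance is only about 5–10 µm. Ten minutes should release most of the quinolines and smaller amines. Heavier halogenated nitroanilines may lag and read somewhat low. Little standard should evaporate during gentle drying, and once the compounds are in the gas stream, matched labels correct for trapping and transfer losses.

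Heating could also create arylamines from navy azo dyes. With dye at roughly 1% of the fabric, 0.1% cleavage would yield several µg/g, so this could matter for trace findings. However, disperse dyes are made to tolerate polyester processing, including brief dry heating at around 180–210 °C, and you add no reducing agent to cleave the azo bond. A substantial amine signal is more likely to be free amine left from dye manufacture.

You should expect a reasonable estimate of each top's concentration of free quinolines and arylamines, good enough to rank the tops and select them for further testing. Accuracy will be best for compounds with their own labelled standard, and less certain for the least volatile amines. The figure does not include amines that could be released by reducing intact dye. Go ahead as planned, using solvent extraction to confirm the tops you flag.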